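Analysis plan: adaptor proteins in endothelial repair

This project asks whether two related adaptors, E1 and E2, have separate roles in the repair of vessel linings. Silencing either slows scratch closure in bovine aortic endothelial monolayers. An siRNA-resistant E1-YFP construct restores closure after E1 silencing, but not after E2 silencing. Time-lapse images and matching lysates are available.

The conclusion will rest on a repeat with untagged E1, because YFP could spare E1's usual function while preventing it from covering for E2. Restoring closure after E1 silencing does not exclude this.

Each knockdown will receive empty vector or resistant E1-YFP, untagged E1 or untagged E2. We will compare expression by immunoblot, and closure against unrescued and control monolayers. Cross-rescue by untagged E1 will show substitution at that level. Failure will support a separate role only if untagged E1 is adequately expressed and corrects its own knockdown, and E2 add-back works.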